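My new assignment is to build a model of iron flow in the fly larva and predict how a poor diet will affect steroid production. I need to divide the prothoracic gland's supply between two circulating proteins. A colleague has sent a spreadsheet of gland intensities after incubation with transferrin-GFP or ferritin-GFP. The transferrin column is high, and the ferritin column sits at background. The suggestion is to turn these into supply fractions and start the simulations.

If I enter zero for ferritin, every dietary prediction inherits it. These columns count tags, whereas my model needs iron. Dividing tags per carrier by atoms per carrier gives about 1 for transferrin and perhaps 0.001 for ferritin. Equal supplies could produce this very spreadsheet. I cannot simply multiply background by a thousand, especially as GFP might interfere with binding. Even the bright column could include trapped protein.

What I need is evidence that a starved gland recovers. I will request AGBE-knockdown glands, whose trafficking works, cultured for one to two days with untagged hemolymph. Red fluorescence and Alas should both drop relative to plain medium if iron arrives. To credit ferritin, I need rescue from iron-fed but not chelator-fed donors, continued rescue after verified transferrin-1 knockdown, and no equivalent effect from ferric ammonium citrate.

That would justify a ferritin route, although it would neither exclude unknown carriers nor give me a rate for healthy glands. Meanwhile, I will vary ferritin's share widely and flag every prediction that depends on it.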